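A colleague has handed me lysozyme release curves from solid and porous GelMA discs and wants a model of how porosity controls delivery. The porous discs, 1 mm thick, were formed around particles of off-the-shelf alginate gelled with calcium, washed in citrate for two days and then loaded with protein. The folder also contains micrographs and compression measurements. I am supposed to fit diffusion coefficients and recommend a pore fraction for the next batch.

Release curves reflect everything the protein meets on its way out, including any template left behind. Citrate undoes calcium crosslinks, yet full-length alginate can remain in GelMA beyond two days. Alginate is negatively charged and lysozyme is positive, so I could mistake binding for an effect of porosity. The compression data cannot settle this, because partly cleared discs are soft too.

Before fitting, I want discs templated with chains small enough to leave, near 16 kDa. I will ask for the alginate to be stirred at 20 mg/mL in water, covered, at 80 °C for three days, then dialyzed at 3.5 kDa and freeze-dried. Discs made with it should be leached for 48 hours (55 mM sodium citrate in PBS, 37 °C) and rinsed before loading.

Labs disagree on how well this clears, so we will image companion discs made with fluorescein-labeled alginate, shortened and unshortened, before and after leaching. Once the shortened group's centers go dark, we can repeat the release measurements. My report will note that imaging cannot rule out trace residue.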